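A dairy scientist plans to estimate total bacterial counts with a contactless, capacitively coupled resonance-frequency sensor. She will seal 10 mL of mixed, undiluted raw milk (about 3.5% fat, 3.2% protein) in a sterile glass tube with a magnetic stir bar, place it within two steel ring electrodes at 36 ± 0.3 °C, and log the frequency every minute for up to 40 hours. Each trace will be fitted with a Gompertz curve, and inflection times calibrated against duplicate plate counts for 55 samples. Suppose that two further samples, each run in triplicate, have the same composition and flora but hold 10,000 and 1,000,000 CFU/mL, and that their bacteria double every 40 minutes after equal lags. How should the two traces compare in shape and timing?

The sensor responds mainly to conductivity, which rises as bacteria convert lactose and other nutrients into ions. The change becomes appreciable only at high cell densities, roughly millions per mL or more, so each trace shows a baseline, a steep shift and a plateau.

Could fat globules or protein aggregates imitate that shift? Their amounts are the same in both samples, stirring prevents creaming, and warming affects only the opening minutes. Later casein coagulation is itself driven by bacterial acid, so it occurs at the same stage of growth in each tube. These particles should not alter the comparison.

The samples differ 100-fold in starting count, which is log₂(100), or about 6.64 doublings. At 40 minutes each, this takes about 266 minutes, and the equal lags cancel.

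**The traces should have essentially the same sigmoid shape, maximum slope and total frequency change, but the 10,000 CFU/mL sample will have a longer baseline and reach its inflection about 4.4 hours later.**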